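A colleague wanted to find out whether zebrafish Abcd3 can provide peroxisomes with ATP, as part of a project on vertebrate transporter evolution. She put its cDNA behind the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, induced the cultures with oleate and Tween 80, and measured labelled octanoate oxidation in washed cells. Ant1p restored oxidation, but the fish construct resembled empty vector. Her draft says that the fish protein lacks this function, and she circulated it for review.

An ABCD transporter can look inactive in this assay when the cells have been fed a fatty acid whose CoA ester it carries well. Oleoyl-CoA apparently competes with ATP at ABCD2 and ABCD3, and the effect survives washing. The fish protein may behave similarly. Rescue by Ant1p says nothing about that possibility, so the draft's conclusion is premature.

She should replace oleate with ethanol and also remove Tween 80, itself an oleate ester. Following at least 24 hours in selective 0.5% glucose, every strain should grow overnight at 28°C in 2% ethanol with 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and supplements. Weaker induction is acceptable because adequate β-oxidation remains.

She should then repeat the measurement against identically grown vector cells, including parallel cultures with oleate restored. A gain that shrinks with oleate would fit competition, although that mechanism has not been demonstrated with purified transporters. Any claim of ATP delivery also needs a peroxisomal ATeam sensor measurement, since CoA supply affects oxidation too.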